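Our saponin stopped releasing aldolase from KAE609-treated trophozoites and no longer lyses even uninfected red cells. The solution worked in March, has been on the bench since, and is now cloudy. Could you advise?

Your saponin has almost certainly gone off, so discard it and make fresh. Cloudiness after storage at room temperature usually means microbial growth, and saponin also hydrolyses in solution. Its failure on uninfected red cells means you have no reason to suspect the KAE609 or the parasites.

- Make a 1% stock by dissolving 100 mg in 10 ml of PBS. Avoid breathing the powder, and swirl gently to limit foaming.
- Pass it through a 0.22 µm filter and freeze single-use aliquots at -20 °C, labelled with the date and lot.
- Dilute on the day to the concentration that worked in March, typically 0.02 to 0.05% final for this assay, and keep it on ice.

Before using any parasites, add 1 ml of working solution to about 20 µl of packed uninfected red cells, with a PBS tube alongside. The saponin tube should turn clear red within a few minutes and leave almost no red pellet after spinning. If it doesn't, check the dilution and then try another bottle of powder.

Once it passes, run trophozoites treated with DMSO and KAE609 side by side. Aldolase should stay in the DMSO pellet and largely disappear from the treated one, while a membrane marker such as EXP2 stays even.

If both pellets lose aldolase, reduce the saponin concentration or contact time. If neither does, check the stage by smear and try a fresh drug aliquot. Go promptly from drug treatment to lysis, because the saponin sensitivity reverses after washout.

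Should you need new powder, compare 0.01, 0.025, 0.05 and 0.1% first, since potency varies between products and lots. Some lots lyse red cells yet fail to release aldolase from treated parasites, so try another lot before raising the drug dose. I'd also repeat any recent experiments in which a protein seemed to resist release, as the old solution may have been weakening for some time.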